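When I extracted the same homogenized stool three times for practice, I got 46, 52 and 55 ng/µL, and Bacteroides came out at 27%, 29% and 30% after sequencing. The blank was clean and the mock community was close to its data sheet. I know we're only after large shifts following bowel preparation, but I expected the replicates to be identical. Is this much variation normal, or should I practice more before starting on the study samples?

That variation is normal, and you're ready for the study samples. Your yields have a coefficient of variation of about 9%, which is good for stool, and Bacteroides spans only three percentage points. Replicates always differ a little because aliquots, lysis and library preparation vary. The clean blank and accurate mock also support your technique, and large shifts should stand well clear of this noise.

Keep the input mass, bead-beating time and kit lot consistent, process each person's time points together, and include a blank and mock in each batch. Samples collected just after bowel preparation may be watery and yield much less DNA, so expect that, and use the same procedure for pelleting them throughout. Save your practice homogenate as a control between batches.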